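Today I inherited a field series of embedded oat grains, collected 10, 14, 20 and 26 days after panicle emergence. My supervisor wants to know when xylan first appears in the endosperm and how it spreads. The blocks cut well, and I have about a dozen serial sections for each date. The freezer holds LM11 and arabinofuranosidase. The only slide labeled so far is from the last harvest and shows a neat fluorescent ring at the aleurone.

That ring tells me where the antibody gets in. If access changes with age, I could mistake it for deposition and date xylan too late. The enzyme won't settle this, because in differentiated grain it brightens the aleurone while missing xylan in the next three or four layers. NaOH exposes those walls, most likely by deacetylation.

So every harvest needs an alkali set. I'll start with half an hour of swelling in 2 M urea, wash well, and divide consecutive sections among NaOH, arabinofuranosidase and plain buffer. On spares, I'll vary the NaOH around 0.1 M and 30–60 minutes at room temperature, looking for the lowest dose where signal levels off without damage. Then come PBS washes until neutral, 30 minutes in 1% BSA, and LM11 for an hour on the bench and overnight at 4 °C.

My timeline will come from the alkali set, with camera settings fixed. LM11 preincubated with wheat arabinoxylan should give nothing on unmasked sections. With only qualitative evidence behind this approach, I'll report walls that stay dark as having no detectable xylan.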